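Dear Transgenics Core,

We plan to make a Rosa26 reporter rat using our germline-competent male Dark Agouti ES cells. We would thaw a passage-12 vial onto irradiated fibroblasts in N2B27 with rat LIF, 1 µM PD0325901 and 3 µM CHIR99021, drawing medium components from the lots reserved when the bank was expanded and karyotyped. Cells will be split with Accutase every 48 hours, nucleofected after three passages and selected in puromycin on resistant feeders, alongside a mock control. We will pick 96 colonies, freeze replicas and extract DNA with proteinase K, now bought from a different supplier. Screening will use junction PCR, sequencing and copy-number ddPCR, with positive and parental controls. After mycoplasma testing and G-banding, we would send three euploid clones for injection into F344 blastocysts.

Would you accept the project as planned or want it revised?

Two-inhibitor culture and blastocyst injection were established in the mouse, so the question is whether these rat cells have the properties those methods depend on. The first is tolerance of GSK3 inhibition. Rat ES cells can respond to strong beta-catenin signalling by expressing differentiation genes, which makes 3 µM CHIR99021 worth examining. However, that concentration, with MEK inhibition, LIF and feeders, is a workable condition for germline-competent Dark Agouti cells. The concern would weigh more heavily without feeders. Here they are retained through selection, and the medium lots are those used to expand the bank, so lowering the dose would introduce an untested condition without evidence of trouble.

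The second is stability through dissociation and cloning. Rat colonies attach loosely, can be sensitive to selection and readily acquire chromosome abnormalities. Frequent Accutase passaging limits large, differentiating aggregates, resistant feeders preserve support under puromycin, and the mock control shows whether untransfected cells die. Aneuploidy could still arise, but the cells start from a karyotyped bank, and G-banding is repeated after the cloning bottleneck, where it matters most.

The third is a host embryo that lets donor cells reach the germline, which cannot be assumed for every pairing of rat strains. F344 is a suitable host for Dark Agouti cells, and its albino coat makes chimerism visible. Any one euploid clone may fail to transmit, but sending three reasonably spreads that risk.

The new proteinase K supplier has little opportunity to cause harm. The enzyme touches only material used for DNA extraction, poor digestion should show up in the controls or the ddPCR reference signal, and frozen replicas allow a repeat. Junction sequencing and copy counting together address incorrect targeting and additional insertions.

The project should be accepted as planned. The remaining risks are ordinary clone attrition and variable germline transmission, and none justifies a revision. Confidence in the design is fairly high, although only breeding can establish that a particular clone transmits.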